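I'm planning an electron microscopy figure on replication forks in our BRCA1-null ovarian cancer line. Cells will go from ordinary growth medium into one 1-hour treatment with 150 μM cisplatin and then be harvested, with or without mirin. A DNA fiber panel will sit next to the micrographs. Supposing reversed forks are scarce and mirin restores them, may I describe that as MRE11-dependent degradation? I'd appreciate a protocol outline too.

Reversed forks arise when a stressed fork backs up and its two new strands pair, creating a fourth arm. BRCA1 helps protect that arm. Without it, MRE11 resects the new DNA, so micrographs contain fewer four-way junctions and labeled fiber tracts get shorter. Inhibiting MRE11 with mirin preserves both.

That reading becomes unsafe when these cells have received a cisplatin pre-dose a day earlier. Mirin then restores reversed forks even though tracts are intact without it. Your cells get only one dose, and under that condition the assays agree. Expect tracts to shorten by about 30%, and expect mirin to rescue both tract length and reversed forks. You can proceed as usual.

1. Set up untreated, cisplatin, and cisplatin plus mirin cultures, with matched solvent. A mirin-only culture makes a useful baseline.

2. For microscopy, give 50 μM mirin for 4 hours, adding 150 μM cisplatin for the last hour.

3. Crosslink the DNA with psoralen, extract it, enrich for replication intermediates, and spread it by your standard procedure.

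4. Score coded samples for the fraction of forks that are reversed. Record single-stranded gaps on daughter arms in the same pass, excluding the junction.

5. For the fiber panel, label with 20 μM IdU for 20 minutes, then with 200 μM CldU plus 150 μM cisplatin for 1 hour. Match the mirin exposure to the microscopy samples, and omit cisplatin from the baselines.

6. Measure IdU tracts on at least 150–200 two-color fibers per condition.

7. Plot tract lengths beside reversal frequencies, keeping the conditions in the same order so that readers can compare the two rescues.

You don't need additional microscopy in BRCA-proficient cells to interpret this rescue. With the shortening and its prevention by mirin displayed alongside, describe the result as MRE11-dependent degradation of reversed forks.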